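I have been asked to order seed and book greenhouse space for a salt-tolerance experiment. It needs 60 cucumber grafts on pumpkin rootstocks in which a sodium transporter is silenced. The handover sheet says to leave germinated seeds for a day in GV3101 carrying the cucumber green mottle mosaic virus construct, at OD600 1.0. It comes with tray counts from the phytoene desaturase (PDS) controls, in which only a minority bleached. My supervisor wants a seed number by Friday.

These counts come from seeds that sat in bacteria for a whole day, so they reflect the strength of the suspension as well as the pumpkin's responsiveness. With that much exposure, success often peaks at a low density. The sheet's 1.0 is a leaf-infiltration figure. If I scale up from it, I could order several times more seed than we need.

I should therefore settle the density before committing to a number. OD600 0.4 is a workable starting point for pumpkin, but it isn't known to be the best, so I need a pilot.

I'll give the cultures about 24 hours at 28°C with antibiotics, then resuspend them in 10 mM MES with 10 mM MgCl2 and 100 µM acetosyringone. Each dilution takes final volume × desired OD600 / stock OD600 of stock. Making 40 mL at 0.4 from a reading of 1.6 would take 10 mL, with 30 mL of buffer.

I want replicate PDS batches at 0.2, 0.4, 0.6, 0.8 and 1.0, each paired with empty vector so that I don't mistake inoculation damage for bleaching. All the germinated seeds get one day's soak before sowing. I'm tempted to add vacuum, wounding, surfactant or cysteine, but dilution alone may solve this, so those can wait.

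I'll check true leaves from two weeks onward and note deaths as well. For each density, y will be the number of graftable silenced seedlings divided by all seeds treated. I'll keep the density with the highest y.

The order then follows as 60 / (y × germination rate × graft success rate), plus controls and a margin. Even that assumes the transporter construct behaves like PDS, and bleaching frequency says nothing reliable about knockdown depth. I'll need RT-qPCR on roots at grafting age. On Friday I'll request the pilot seed and explain why the main order should follow it.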